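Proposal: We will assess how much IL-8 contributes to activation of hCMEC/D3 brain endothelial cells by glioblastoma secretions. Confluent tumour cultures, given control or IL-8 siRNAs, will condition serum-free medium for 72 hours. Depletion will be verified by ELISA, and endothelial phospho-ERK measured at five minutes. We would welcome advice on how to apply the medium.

Review: You will infer a partial loss from an amplified response. Such responses often have reserve, and stay high until little input remains. Bloodstream trypanosomes, for instance, grow normally with most of their mitochondrial ATPase gone. Here, a small remainder of IL-8, aided by other factors, could sustain phospho-ERK and lead you to underestimate its contribution.

Full-strength tumour medium can obscure a successful knockdown, probably through saturation, so specify a preliminary titration. Take control medium from neat through 1:100, or until the signal weakens, and select a dilution just beneath the plateau. Begin around 1:20 (50 µL plus 950 µL serum-free medium), and commit to the same dilution for control and knockdown in every replicate.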